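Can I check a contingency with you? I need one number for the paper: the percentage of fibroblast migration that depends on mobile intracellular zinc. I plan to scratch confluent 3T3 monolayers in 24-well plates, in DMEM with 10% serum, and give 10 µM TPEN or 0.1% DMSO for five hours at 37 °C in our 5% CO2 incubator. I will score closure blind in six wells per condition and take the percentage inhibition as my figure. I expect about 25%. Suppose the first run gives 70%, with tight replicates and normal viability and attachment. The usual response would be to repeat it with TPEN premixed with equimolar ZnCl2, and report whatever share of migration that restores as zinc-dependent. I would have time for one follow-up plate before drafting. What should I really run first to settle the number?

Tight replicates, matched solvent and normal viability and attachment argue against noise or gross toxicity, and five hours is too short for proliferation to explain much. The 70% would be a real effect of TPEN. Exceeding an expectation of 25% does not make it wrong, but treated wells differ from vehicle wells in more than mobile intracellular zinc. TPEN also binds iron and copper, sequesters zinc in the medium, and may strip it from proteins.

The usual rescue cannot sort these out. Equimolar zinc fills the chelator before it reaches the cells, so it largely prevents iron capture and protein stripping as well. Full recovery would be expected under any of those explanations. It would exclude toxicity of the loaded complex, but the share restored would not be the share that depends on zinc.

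Separating the candidates takes a reagent that removes one of them and leaves zinc alone, and a single plate forces a choice of which to test. Nothing in the closure data ranks them. Copper might even seem the least likely, because cells hold it so tightly. Only experimental evidence on TPEN, still limited, corrects that impression. In aerated cultures it pulls out tightly bound Cu(I) by trapping it as Cu(II), and this dose can remove roughly a third of a fibroblast's copper within hours. Zinc loading prevents that as well. Copper loss is thus a realistic explanation, although its effect on closure has to be measured.

The follow-up should compare vehicle, 10 µM TPEN, 10 µM PSP-2 and the same dose of PSP-2 preloaded with equimolar Cu(I), in six wells each for five hours. PSP-2 is membrane-permeant and selective for Cu(I). Viability should be checked again, and copper depletion confirmed by ICP-MS on the scored cells.

If only the unloaded PSP-2 reproduces the inhibition, the 70% cannot be credited to zinc. If copper falls and closure is unaffected, zinc gains support, although iron, extracellular zinc and protein stripping remain unresolved. The defensible number is 70% inhibition by TPEN, and this plate decides whether zinc should be proposed as its cause.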